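A microscopist would naturally assume that trimming a retina's edge leaves its cell density unchanged. But cells are sparse at the edge, so the remaining tissue gives too high a density and too low a total, however carefully it is counted. Whenever preparation removes an untypical portion, the remainder misdescribes the original.

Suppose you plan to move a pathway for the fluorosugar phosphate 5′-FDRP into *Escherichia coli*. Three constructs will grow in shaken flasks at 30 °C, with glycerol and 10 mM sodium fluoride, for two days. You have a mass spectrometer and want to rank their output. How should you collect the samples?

The habitual choice, spinning down cells and pouring off the liquid, trims the culture much as scissors trim the retina. Any product outside the cells disappears from the total, and a construct that releases more could rank last. Microscopists can compare a region preserved in every specimen, but you want total output, so you must recover the trimmings.

There is reason to suspect that they matter. In fluoride-fed *Pseudomonas putida*, 5′-FDRP is mostly in the medium despite its charge. Normal growth conceals membrane damage there, though nobody knows whether the product leaks or is exported. Your host needs its own check. At 24 and 48 hours, assay medium, wash and pellet, using spiked samples to correct for recovery. Test membranes with propidium iodide, comparing fluoride with equimolar sodium chloride. Rank the constructs by the sum of the three fractions per milligram of dry cells.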